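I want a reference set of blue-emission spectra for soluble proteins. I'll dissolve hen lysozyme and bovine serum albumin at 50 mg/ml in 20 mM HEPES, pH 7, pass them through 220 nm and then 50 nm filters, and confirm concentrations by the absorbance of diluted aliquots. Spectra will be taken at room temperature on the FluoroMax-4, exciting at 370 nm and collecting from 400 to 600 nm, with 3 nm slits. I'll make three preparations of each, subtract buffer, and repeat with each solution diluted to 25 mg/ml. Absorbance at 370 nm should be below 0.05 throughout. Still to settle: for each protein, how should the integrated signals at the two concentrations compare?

For each protein, the buffer-subtracted integral at 50 mg/ml should be about twice that at 25 mg/ml, with the same spectral shape.

At absorbances below 0.05, emission is nearly proportional to concentration. Inner filtering should lower the ratio by only about 3% at most, to roughly 1.94.

Could scattered excitation light pass for emission? Elastic scatter sits at 370 nm, ten slit widths below the start of the scan, and filtration removes the large particles that scatter most. Its second order falls at 740 nm, well beyond the end. The water Raman band near 423 nm is in range, but buffer subtraction removes it. The twofold expectation stands.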